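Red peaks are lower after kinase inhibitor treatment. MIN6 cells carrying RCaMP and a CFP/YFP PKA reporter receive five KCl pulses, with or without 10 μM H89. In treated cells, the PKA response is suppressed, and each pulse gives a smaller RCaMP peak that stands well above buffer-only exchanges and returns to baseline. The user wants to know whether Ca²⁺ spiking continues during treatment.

Most people would first count the peaks in the RCaMP trace, and that is the right thing to do here. Subtract background, divide each cell's intensity by its prestimulus baseline, and count reversible rises that follow a pulse and exceed the buffer-only response. Apply the same rule to treated and untreated cells.

Counting this way becomes unreliable when a drug leaves RCaMP flat or ambiguous. Early RCaMPs have a Kd near 1 μM, so weakened spikes can pass unseen, and deciding whether they occur then takes a high-affinity indicator such as YC-Nano50 in parallel cells. In this recording, however, every pulse still produces a distinct peak under H89. RCaMP resolves the events in both conditions, so a second indicator is unnecessary.

Report that KCl-evoked spikes continue at this dose and that their RCaMP signal is smaller. Describe the reduction as a change in normalized fluorescence, since an uncalibrated, nonlinear indicator does not give the percentage change in Ca²⁺. Then proceed with the PKA analysis.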